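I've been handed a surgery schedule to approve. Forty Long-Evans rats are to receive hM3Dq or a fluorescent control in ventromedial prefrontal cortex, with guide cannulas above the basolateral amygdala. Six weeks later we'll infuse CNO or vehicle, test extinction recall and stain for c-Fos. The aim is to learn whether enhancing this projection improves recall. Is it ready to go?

The cannulas put the drug on the axon tips, far from the somata where this receptor is a dependable stimulant. I can't treat a tool proven in one compartment as proven in all of them, since the same messenger can do different jobs in each. And c-Fos won't fill the gap, because it doesn't measure release.

Here the doubt is concrete: hM3Dq on these terminals can depress evoked currents by around a third in slices. The data are few, the reason is unknown and findings elsewhere are mixed. Even so, we could spend forty rats on a partial inhibition and write it up as an enhancement.

I'm holding the cohort until a pilot shows the direction in our hands. Pilot rats will get channelrhodopsin, alone or with hM3Dq. After six weeks I'll record in amygdala slices, giving paired flashes 50 ms apart every 30 seconds. Five steady minutes will precede 10 μM CNO, and I'll average the last five in drug. A smaller first response with a larger paired-pulse ratio would point to reduced release, provided that controls don't move.

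If transmission increases, I'll approve the schedule with locomotion added as a measure. Otherwise I'll propose validating optical stimulation of the terminals instead.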